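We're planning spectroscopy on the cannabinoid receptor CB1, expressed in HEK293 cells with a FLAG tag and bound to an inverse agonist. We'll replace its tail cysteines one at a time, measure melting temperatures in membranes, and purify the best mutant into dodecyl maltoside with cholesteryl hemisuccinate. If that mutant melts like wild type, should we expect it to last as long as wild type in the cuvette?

That prediction carries a comparison across a change of surroundings. Two proteins can be equally stable while their environment supports them, and very unequal when it's replaced, because one has lost an interaction that only now matters. Other defects may matter only in the original setting.

You would be swapping a bilayer for micelles, after mutating a region where many receptors carry palmitate. Your melt could therefore overstate the chosen mutant's lifetime and undersell those you discard.

The related receptor CB2 behaves like this. Losing its palmitoylated cysteine has no evident cost in membranes and a large one in detergent, while a nearby substitution hurts in membranes and hardly at all after purification. The lipid may hold the tail in the micelle, but that isn't established. The evidence covers one receptor in a different detergent, so for CB1 a reversal is only a suspicion.

To settle it, purify wild type and all functional mutants on a small scale into your dodecyl maltoside buffer, with equal ligand and cholesteryl hemisuccinate. Find a temperature at which wild type loses binding measurably, starting around 40 °C, and compare the fractions retained over time. If membranes are a fair guide, the order should hold. Otherwise, follow the detergent. Map acylation separately, by searching tandem mass spectra of unreduced, unalkylated digests for an extra 238.23 Da on cysteine, and favour a construct that keeps any site you find.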